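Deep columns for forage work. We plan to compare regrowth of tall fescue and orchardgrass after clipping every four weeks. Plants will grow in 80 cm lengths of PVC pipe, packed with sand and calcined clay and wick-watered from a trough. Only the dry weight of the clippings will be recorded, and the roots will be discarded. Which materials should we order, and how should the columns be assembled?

1. Order polyethylene tubing for every pipe, although no roots will be collected. Soybean wick-watered in this kind of mix grows inexplicably stunted and shallow-rooted in bare PVC, yet matures healthily in sleeved pipe. Grasses may differ, but similar stunting could distort regrowth.
2. Insert each sleeve before filling. Leave its bottom open so that water can rise.
3. Start with 60% granitic sand and 40% Safe-T-Sorb by volume, which supports healthy soybean. Turface also wicks well, but soybean in it develops dead leaf spots and often dies early.
4. Grow both grasses to maturity in the chosen mix before relying on it, since good wicking does not show that plants will thrive.
5. If you want to omit sleeves, first grow about five lined and five bare columns per grass, in randomized positions with equal fertilizer and ample water. Compare shoot mass, rooting depth and leaf health at maturity, so that poor rooting is not overlooked.
6. Unless both groups clearly do equally well, sleeve every column in the clipping experiment.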